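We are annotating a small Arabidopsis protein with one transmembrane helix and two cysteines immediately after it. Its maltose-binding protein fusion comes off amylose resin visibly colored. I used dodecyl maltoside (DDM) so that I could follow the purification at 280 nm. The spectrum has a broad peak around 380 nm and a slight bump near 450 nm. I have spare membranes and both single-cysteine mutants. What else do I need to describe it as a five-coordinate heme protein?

The bump near 450 nm matters, particularly with two cysteines beside the helix. It may mark a two-thiolate site that has mostly lost one ligand in DDM. Because heme can remain bound, color would give you no warning. The most useful next experiment is a parallel purification in Triton X-100.

1. Make up fresh Triton and keep it refrigerated and dark to limit peroxides.
2. Suspend wild-type membranes in 50 mM Tris, pH 7.4, with 150 mM NaCl. Give half 1% Triton and half 2% DDM. Mix for an hour at 4°C, then spin at 40,000 × g for 30 minutes.
3. Load the supernatants onto amylose equilibrated with 0.1% Triton or 0.2% DDM. Wash in the same buffers and add 10 mM maltose to elute. A tag engineered for tighter amylose binding helps in DDM.
4. Read each eluate against its own elution buffer. Triton leaves the Soret region clear, but you will need a detergent-compatible protein assay.
5. Interpret maxima near 370 and 450 nm as probable two-thiolate ligation. A solitary maximum at 370–385 nm fits one thiolate or free hemin, while 360 and 421 nm suggest a thiolate opposite a nitrogen donor.
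6. Should the preparations differ, purify all three constructs together in the detergent that retains the six-coordinate pattern. Judge the mutants by band shape, since they may still carry heme.
7. Verify that heme and protein travel together on gel filtration. Add imidazole to a spare aliquot, where bands near 360 and 421 nm support a remaining cysteine ligand, and confirm thiolate coordination by electron paramagnetic resonance.

Publish the spectra from both detergents. There is little evidence on how often they disagree, and your protein may really be five-coordinate in each. These experiments cannot establish its state in plant membranes or whether two ligands belong to one subunit.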